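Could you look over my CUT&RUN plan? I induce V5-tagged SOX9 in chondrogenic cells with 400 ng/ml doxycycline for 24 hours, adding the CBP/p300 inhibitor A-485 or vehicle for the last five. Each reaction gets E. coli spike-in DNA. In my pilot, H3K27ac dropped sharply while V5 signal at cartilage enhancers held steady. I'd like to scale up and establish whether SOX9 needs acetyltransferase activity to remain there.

First find the doxycycline dose that gives inhibitor-treated cells the same amount of nuclear SOX9 as your controls. Keep vehicle at 400 ng/ml, and try 100, 200, 300 and 400 ng/ml with A-485, preserving your timing. Quantify V5 on an immunoblot within its linear range, and widen the series if nothing matches.

The reason is that interfering with CBP/p300 can increase a transgene's output. CUT&RUN, like ChIP, responds both to how many molecules are present and to how well each binds, so a surplus could conceal poorer binding. Your E. coli DNA corrects for sample handling and sequencing depth, leaving that surplus untouched. Dividing by band intensity is also unsafe, because binding can saturate or be cooperative. Support for this expression effect is narrow, and if your blot matches at 400 ng/ml, keep that dose.

Then scale up, checking V5 abundance and acetylation loss in the same harvest. Analyse enhancers that were p300-rich before induction separately from p300-poor sites. If signal still holds, catalytic activity is largely dispensable for retaining SOX9 over those five hours.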